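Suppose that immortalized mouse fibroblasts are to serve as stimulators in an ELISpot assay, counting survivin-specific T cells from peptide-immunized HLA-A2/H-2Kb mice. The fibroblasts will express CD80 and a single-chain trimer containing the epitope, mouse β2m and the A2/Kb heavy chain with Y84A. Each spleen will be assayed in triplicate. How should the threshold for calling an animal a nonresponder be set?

A negative call here relies on a detection reagent made by adapting a standard design to an interspecies protein. Adaptations of this kind sometimes lose all activity, and no statistical threshold distinguishes an inactive reagent from an absent response.

The reagent in question is the trimer. On mouse tumor cells, A2/Kb trimers combining mouse β2m with Y84A or a disulfide trap can fail to stimulate T cells of proven reactivity. The mechanism is unknown, so whether this extends to fibroblasts and polyclonal responses must be checked. If it does, successfully immunized animals will be scored as nonresponders.

The stimulators should therefore be qualified first. Build them with human β2m, native tyrosine 84 and H74L, the best-supported combination, although its evidence is limited and the essential change is unidentified. Take T cells that respond to peptide-pulsed fibroblasts bearing the untethered heavy chain, and test them on cognate and irrelevant-epitope trimers. Only the cognate trimer should raise spots above background. If it doesn't, vary β2m species and groove residues one at a time. Once it does, set the threshold from irrelevant-trimer wells and unimmunized animals.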